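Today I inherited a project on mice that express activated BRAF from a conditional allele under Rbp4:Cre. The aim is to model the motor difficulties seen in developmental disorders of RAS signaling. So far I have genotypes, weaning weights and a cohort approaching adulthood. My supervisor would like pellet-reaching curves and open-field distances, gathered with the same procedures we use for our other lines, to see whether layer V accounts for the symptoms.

BRAF sits directly upstream of MEK, which makes me wary. Rbp4:Cre also targets liver, and using it to activate MEK1 yields mice with enlarged livers that can die on modest food rations. I do not know whether our allele behaves similarly, so I will test liver recombination and compare liver-to-body weight ratios in a few adult mutants and siblings. Normal body weights would not reassure me, because liver growth could offset wasting.

Meanwhile, I will plan without chronic restriction. Everyone gets a week of home-cage sucrose pellets, then two days each of habituation and shaping. I will empty the hoppers only 2-4 hours before the day's single 5-minute test and refill them afterward. This needs piloting in our line, from two hours upward, with daily condition checks. Any sickness ends the fasting and goes to the veterinarian.

If the mutants cover less ground, I will record lower spontaneous activity and list liver disease among the candidate causes. The rotarod will help me assess coordination, but only activating BRAF locally in the brain could tie the change to layer V.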